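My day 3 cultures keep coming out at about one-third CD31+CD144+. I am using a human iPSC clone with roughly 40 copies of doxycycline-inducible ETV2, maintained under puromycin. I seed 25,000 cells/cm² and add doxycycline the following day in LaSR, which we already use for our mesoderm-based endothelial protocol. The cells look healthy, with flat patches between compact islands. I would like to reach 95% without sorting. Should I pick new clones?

Keep this clone for now and change its induction medium. A medium that supports differentiation through mesoderm can be a poor choice for direct conversion by ETV2. In LaSR, getting only about a third is unsurprising, whereas plain DMEM/F12 can take you above nine in ten.

LaSR is made with Advanced DMEM/F12, which contains insulin, and insulin alone can reduce purity. Other factors must contribute, because insulin-containing mTeSR usually falls between the two. Bare medium may put unconverted cells at a disadvantage, although that is unproven.

Here is how I would run your next plate.

1. Dissociate to single cells and seed on Matrigel in mTeSR with ROCK inhibitor at 100,000, 200,000 and 300,000 cells/cm². You want near confluence a day later. Numbers will drop during induction, so your present density is too low.
2. Replace the medium with plain DMEM/F12 containing 1 µg/mL doxycycline and nothing else. Continue for three days, and resist adding supplements when you see floating cells.
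3. Measure the double-positive fraction and endothelial cells per input cell at each density. Your compact islands suggest incomplete conversion and should give way to a continuous cobblestone sheet.
4. That same day, transfer the best condition to collagen IV at about 30,000 cells/cm². Feed human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. The insulin here is acceptable. By day 5, expect a nearly pure culture with around four cells for each one seeded.
5. Establish that the cells take up acetylated LDL, form cords and raise ICAM1 after TNF-α.

The medium effect is documented in few lines, and other groups report mixed outcomes. Include LaSR wells at the same densities to see whether it holds for you. Investigate silencing or new clones only if dense cultures in plain medium also fail.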